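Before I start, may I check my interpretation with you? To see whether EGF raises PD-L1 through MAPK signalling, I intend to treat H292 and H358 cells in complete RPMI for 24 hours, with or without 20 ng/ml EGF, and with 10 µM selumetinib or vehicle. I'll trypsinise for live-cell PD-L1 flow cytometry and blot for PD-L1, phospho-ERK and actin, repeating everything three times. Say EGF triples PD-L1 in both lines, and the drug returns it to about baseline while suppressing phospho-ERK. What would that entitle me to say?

You could say that EGF raises surface and total PD-L1 in these two lines, assuming the blot and flow agree, and that the rise depends on MEK–ERK signalling.

I did pause over 10 µM, since that is more selumetinib than you usually need. Could it be lowering PD-L1 by hitting something else or making the cells sick? It is an allosteric MEK1/2 inhibitor with good selectivity even around that concentration, and your phospho-ERK blot would show that it hit the intended target. An off-target explanation would need a second activity that happened to cancel the induction in both lines. Toxicity is also a poor fit. Over 24 hours I would mainly expect slowed growth, you are measuring live cells, and your drug-only arm shows what happens to basal PD-L1. So I don't think the dose changes the reading.

Go ahead as planned. I would report it as “EGF increased PD-L1 approximately threefold in H292 and H358 cells, and MEK inhibition prevented this increase, supporting induction through the MAPK pathway.”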